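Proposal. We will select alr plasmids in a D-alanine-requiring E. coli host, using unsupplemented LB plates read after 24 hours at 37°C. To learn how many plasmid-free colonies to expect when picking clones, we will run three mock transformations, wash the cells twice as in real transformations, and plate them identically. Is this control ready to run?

Review. Carried-over D-alanine is the obvious concern, but the two washes deal with it.

The design does resemble one that undercounts. When a readout asks for more than the event itself, some events go unseen. Here a mutant must escape its requirement and also hold together on LB. Osmoprotective agar recovers roughly tenfold more escapees, probably by sparing weak-walled cells, so an LB count would overstate containment.

For that loss to mislead you, though, the unseen cells must matter to your question. You want the number of false colonies on your cloning plates, and the control uses exactly those conditions. Fragile escapees may well die, but they will die on the real plates too, and nobody can pick a colony that never forms.

Run it as written. Use the same cell batch and plating volume, count at 24 hours, and report the mean as the expected background per plate.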